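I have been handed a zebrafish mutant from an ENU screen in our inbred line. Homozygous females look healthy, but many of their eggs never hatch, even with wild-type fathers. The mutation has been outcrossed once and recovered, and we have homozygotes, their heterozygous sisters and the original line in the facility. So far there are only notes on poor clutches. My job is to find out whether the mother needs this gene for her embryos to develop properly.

My first thought is to compare hatching with the original line. But inbred mothers can be subfertile themselves, and two lines can lose similar numbers of eggs for different reasons, hiding a real effect. The sisters alone could exaggerate the effect, since they may be heterozygous for harmful background alleles that are homozygous in the mutants. I need both controls, and above all I need to see when the embryos fail.

1. I will cross all three kinds of female to one wild-type stock. If a second allele exists, I will use mothers carrying both to complement unrelated ENU lesions.

2. I will score hatching in 300 to 400 eggs per genotype, across several clutches, and compare the controls first. If they disagree substantially, hatching cannot establish a partial maternal effect.

3. I will fix short collections at two cleavage times, aiming for at least 150 eggs per cross. After DAPI staining, I can assign cycle ≈ 1 + log2(nuclei). I am borrowing this approach from limited fly evidence, so I will pilot times that give countable nuclei.

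4. I will fit an ordinal logistic regression of cycle on maternal genotype and collection time, allowing for clutch. The three pairwise P values, smallest first, go against 0.0167, 0.025 and 0.05, stopping at the first failure.

5. The controls will show me where any background arrest occurs. I will remove embryos stalled there from every genotype, refit, and report both fits with the fractions removed. I will not subtract the parental loss, because outcrossing may have changed how much of it the mutants share.

6. If the controls now agree and the mutants differ from both, I have evidence for a maternal effect. If the mutants resemble the original line, background remains a sufficient explanation.

Should the mutation act at the same stage as the background defect, I will need further outcrossing or transgenic rescue.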